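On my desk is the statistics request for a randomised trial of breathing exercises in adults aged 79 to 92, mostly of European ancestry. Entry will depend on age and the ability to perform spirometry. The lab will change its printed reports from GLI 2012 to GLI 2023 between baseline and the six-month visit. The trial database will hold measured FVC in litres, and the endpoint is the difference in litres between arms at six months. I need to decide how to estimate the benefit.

The ages and the change of reference catch my attention. GLI 2023 predicts slower late-life FVC decline than GLI 2012, and in the oldest adults it predicts a larger volume than any 2012 ancestry group. When an analysis uses percent predicted, switching lowers those people's scores even if they are of European ancestry.

Our endpoint, however, is measured litres. The reference supplies the expected volume on the printout and plays no part in measuring the air exhaled. A reading of 2.30 litres remains 2.30 litres under either equation. Entry does not use a prediction either, so the ordinary analysis is right.

1. I will take the largest acceptable FVC at each visit, following the usual acceptability and repeatability criteria. That gives me one baseline value and one follow-up value for each participant.
2. I will keep participants in the arms to which they were randomised, whatever their attendance at the exercise sessions, so that the comparison retains the benefit of randomisation.
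3. I will summarise age, sex, height and baseline FVC by arm, and give the number who complete follow-up. Missing visits will be handled by the trial's prespecified method.
4. I will fit a linear model with six-month FVC as the outcome and treatment arm, baseline FVC, age, sex and height as predictors. Baseline volume should explain much of the variation between people, which makes the estimate more precise.
5. I will report the treatment coefficient in litres with its 95% confidence interval. A positive value means that the exercise arm has the larger FVC after adjustment.

I will write this baseline-adjusted comparison of measured volumes into the statistical plan and tell the lab to update its reports on the scheduled date.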